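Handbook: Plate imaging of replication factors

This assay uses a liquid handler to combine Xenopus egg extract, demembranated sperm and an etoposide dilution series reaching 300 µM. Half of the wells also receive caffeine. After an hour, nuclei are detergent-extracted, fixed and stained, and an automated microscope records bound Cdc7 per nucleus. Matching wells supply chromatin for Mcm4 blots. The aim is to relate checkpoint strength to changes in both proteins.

1. Dispense sperm first, confirm nuclear formation, and deliver etoposide at about 30 minutes. Preloading the drug traps topoisomerase II on decondensing chromatin, giving undersized nuclei with checkpoint-independent Cdc7 loss.
2. Include time-zero wells and compare nuclear area and Cdc7, because other labs' findings are mixed and need checking here.
3. Read caffeine rescue separately for each protein. Mcm4 phosphorylation can recover while Cdc7 stays low, since its loss probably requires both kinase shortage and checkpoint-driven dephosphorylation.
4. Verify checkpoint activation independently, because surplus Cdc7 can keep Mcm4 phosphorylated after delayed dosing.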